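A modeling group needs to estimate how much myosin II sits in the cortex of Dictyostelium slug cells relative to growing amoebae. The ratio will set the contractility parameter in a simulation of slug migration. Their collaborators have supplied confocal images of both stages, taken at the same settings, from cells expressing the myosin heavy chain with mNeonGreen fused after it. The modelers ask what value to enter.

**1. How do these intensities arise?**

They reflect both myosin abundance and how much tag remains fluorescent. An mNeonGreen left with its C-terminus free can lose most of its signal by the slug stage.

**2. What would that do to the simulation?**

It would make slug cells seem too weakly contractile, so the parameter should wait.

**3. What images are needed first?**

Request mNeonGreen-linker-myosin, or myosin-Achilles if the tag must stay last. Because labs disagree and reversal is established only for Lifeact, compare slug-to-amoeba brightness across all three constructs under matched conditions.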